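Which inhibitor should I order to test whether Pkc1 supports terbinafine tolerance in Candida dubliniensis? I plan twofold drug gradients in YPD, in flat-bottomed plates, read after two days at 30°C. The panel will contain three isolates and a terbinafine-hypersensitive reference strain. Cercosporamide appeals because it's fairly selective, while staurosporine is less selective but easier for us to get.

Best answer: You're ranking the inhibitors by which proteins they hit, but whichever you buy must also spend two days alongside another drug. When a tool compound counteracts the treatment it accompanies, it can conceal the sensitivity it was meant to expose, however clean its target profile.

In the close relative C. albicans, that appears to happen with cercosporamide and terbinafine. Cells with genetically impaired Pkc1 are hypersensitive, and staurosporine enhances the drug, but cercosporamide can give a negative. It reportedly even lets hypersensitive mutants resist terbinafine, possibly through an inactivating interaction. Yet it works with fluconazole and fenpropimorph, which attack the same pathway, so every partner needs its own check. The evidence is slim, and for your species this is only a suspicion. If it holds, you would wrongly dismiss Pkc1.

I'd order staurosporine. Don't assume that the C. albicans dose of 37.5 ng/mL transfers. Try twofold steps from about 5 to 1,000 ng/mL on each strain, and use the highest that leaves about 90% growth. Compare terbinafine gradients with and without it, each normalised to its own terbinafine-free well, and follow up positives genetically, since other kinases will be inhibited too.

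Your reference strain provides the compatibility test. Give it enough terbinafine to suppress growth, with and without the inhibitor. A suitable inhibitor should leave it suppressed. If growth returns, negatives from that pairing tell you nothing about Pkc1, and you need a different inhibitor.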